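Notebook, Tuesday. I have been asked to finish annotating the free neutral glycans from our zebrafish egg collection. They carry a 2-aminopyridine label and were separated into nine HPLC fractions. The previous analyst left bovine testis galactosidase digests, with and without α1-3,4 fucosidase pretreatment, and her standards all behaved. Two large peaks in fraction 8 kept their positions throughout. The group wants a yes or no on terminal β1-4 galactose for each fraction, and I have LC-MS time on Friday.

Zebrafish egg antennae can end in a galactose joined β1-4 to the galactose of Lewis x, and this cap withstands bovine testis galactosidase while also keeping fucosidase off the antenna. So the two motionless peaks might carry the very residue I am scoring. Her ordinary standards can't reassure me, since they only tested galactose attached to GlcNAc.

I'll start with compositions. For this label, [M+H]+ = 162.053 × Hex + 203.079 × HexNAc + 146.058 × dHex + 97.076. Free egg glycans often have a single core GlcNAc, so Hex5HexNAc3dHex2, at about 1808.69, fits two plain Lewis x antennae. Ions near 1970.75 or 2132.80 would suggest one or two caps, though extra mannose or different branching could fool me.

Next I'll digest aliquots beside inactive-enzyme controls. I need a β1-4-specific galactosidase, because a shift with the bovine enzyme also fits β1-3. Resistant peaks get fucosidase and then galactosidase, where losses of 146 and then 162 Da would indicate uncapped, fucosylated antennae.

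Whatever survives, including partial products, goes to MS/MS. A Hex2HexNAc1dHex1 antenna fragment would support a cap but leave its linkage open.

The step that matters most is finding an enzyme whose negative result I can believe. The *Streptococcus pneumoniae* galactosidase may cut the cap, but I must try it on a known Galβ1-4Gal glycan first. If it passes, I'll apply it, then fucosidase, then galactosidase again, checking each mass loss. Otherwise I'll need authentic standards or methylation analysis and NMR.

I'll report "present" for linkage-specific digestion or independent structural evidence. "Absent" requires exclusion for every peak in the fraction, by composition, structure, or digests validated on both capped and fucosylated antennae. Everything else, currently including fraction 8, is "resistant, unresolved." The resistance observations are only qualitative, so I can't estimate how many calls will change.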